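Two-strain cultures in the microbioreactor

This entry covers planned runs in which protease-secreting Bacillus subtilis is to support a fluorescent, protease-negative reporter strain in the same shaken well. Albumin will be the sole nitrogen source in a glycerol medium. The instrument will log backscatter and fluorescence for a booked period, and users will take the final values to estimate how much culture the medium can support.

Start with producers in a clear majority. On albumin, yield at a fixed time falls as the non-producer share rises, so a reporter-heavy inoculum can make adequate medium look poor.

1. Calculate reporter cells divided by all cells, using density times volume for each stock. Try 20% first, bearing in mind that even this may cost some yield.
2. Hold producer numbers constant and replicate 0, 20, 50 and 80% reporter at high and low albumin. Laboratories have obtained different results with such mixtures, including catch-up and improved yield in other species, so verify the response of your pair.
3. Add matching wells with 0.5% glutamic acid and 0.5% glycerol. Ratio does not reduce yield there, so poor growth suggests antagonism or a setup problem.
4. Book enough time for every curve to plateau, and retain flat wells long after pure producers finish. It is not established whether a stall is permanent.
5. Choose conditions from the full curves. Retain a ratio that keeps up, lengthen the run for one that recovers, and cut the reporter share if yield remains low.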